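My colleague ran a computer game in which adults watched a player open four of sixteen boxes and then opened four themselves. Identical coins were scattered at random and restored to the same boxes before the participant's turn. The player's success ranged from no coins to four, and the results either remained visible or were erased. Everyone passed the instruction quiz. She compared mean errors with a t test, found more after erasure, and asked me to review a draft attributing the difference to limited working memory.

The draft needs a person-by-person analysis before it can support that claim. Erasure can lead some adults to reopen every demonstrated box, including the empty ones, and passing a quiz does not rule this out. A few such people, recalling every position, can raise the mean enough to mimic general forgetting.

Please tally skipped coins and reopened empty boxes separately for each participant. Mark trials that duplicate the player's set, ignoring four-coin demonstrations, and trials that avoid it entirely, ignoring coinless ones. Call a pattern habitual when it covers at least half of someone's eligible trials, and see whether nearby thresholds agree. Accidental duplicates should be rare: remembering two coins and guessing twice gives a match once in 91 tries.

Then compare how common each habit is across conditions, and show the error gap with and without the copiers. If little remains, say that it is concentrated in that subgroup. Keep this descriptive, since erasure affects who joins it. Explaining their behaviour would require asking about their goals and testing recall of positions and contents separately.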